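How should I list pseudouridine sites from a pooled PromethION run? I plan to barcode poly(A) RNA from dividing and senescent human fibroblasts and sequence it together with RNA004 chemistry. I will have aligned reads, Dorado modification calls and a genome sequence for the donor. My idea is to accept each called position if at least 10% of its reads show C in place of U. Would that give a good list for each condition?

Each RNA strand produces a current trace, from which Dorado infers the bases and, with a separate model, their modifications. Pseudouridine sometimes makes the basecaller write C, but some fully modified sites in synthetic RNA give only a few percent mismatch while the modification model detects them well. Your pooled run uses the same RNA004 chemistry, so the 10% rule could cost you real sites.

Results differ between labs, so first look at several sites independently known to be highly modified in fibroblasts, each with 20 or more reads. Compare their C fractions and Dorado calls with unmodified RNA. Strong calls with little mismatch mean you should drop the rule. Mismatch well above background can stay as supporting evidence. If both signals are weak, run a synthetic standard before believing any negatives.

Then build the list for each condition.

1. Remove the donor's variants, and keep positions with at least 20 reads matching the reference U. Count these after separating the barcodes.
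2. Divide the number of those reads called modified by their total to get occupancy. Where C calls are common, also report (modified reads + C reads) / (U reads + C reads), since it is unsettled which is more accurate.
3. Include unmodified in vitro transcribed RNA in the pool, and process it with identical models and thresholds.
4. Subtract the control's false-positive rate for the 9-mer centred on each position, and retain sites that still reach 20%.
5. Reserve high confidence for sites with independent support, such as chemical mapping in fibroblasts, because Dorado's accuracy at partial occupancy and across sequence contexts is not established.

Let adjusted occupancy decide what goes on the dividing and senescent lists, and leave qualifying sites there even when they show hardly any C.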